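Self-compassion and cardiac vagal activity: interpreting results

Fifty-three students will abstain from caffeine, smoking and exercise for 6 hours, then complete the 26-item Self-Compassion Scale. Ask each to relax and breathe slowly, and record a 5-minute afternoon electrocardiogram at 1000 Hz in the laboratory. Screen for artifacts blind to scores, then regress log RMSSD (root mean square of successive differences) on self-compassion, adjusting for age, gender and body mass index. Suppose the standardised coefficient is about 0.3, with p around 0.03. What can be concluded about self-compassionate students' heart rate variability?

The vagus nerve can change the heart's timing within a single beat, whereas sympathetic effects take several seconds to develop. RMSSD measures differences between neighbouring beat intervals, so it mainly reflects vagal modulation. Five minutes supplies roughly 300–400 intervals, enough for a good resting estimate, and sampling at 1000 Hz resolves differences that are typically tens of milliseconds.

Could one instructed rest in a laboratory produce an association that exists nowhere else? Relaxing and breathing slowly will shift RMSSD, often upwards, but everyone receives the same instruction, and a shared shift leaves the slope unchanged. Ordinary day-to-day fluctuation adds noise, which tends to weaken an association. To create one, the setting would have to affect students differently according to their self-compassion, and strongly enough to show through the large, fairly stable differences between people. That is possible, but nothing here points to it. Standardised rest is the usual way to measure those stable differences, because it removes much of the variation caused by movement, posture and stimulants. The recording therefore suits the question.

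The result supports the conclusion that more self-compassionate students have modestly higher resting, vagally mediated heart rate variability, after allowing for age, gender and body mass index. A score one standard deviation higher predicts log RMSSD about 0.3 standard deviations higher. If the standard deviation of natural-log RMSSD is roughly 0.5, that corresponds to about 15% higher RMSSD.

With 53 students, the size is imprecise: the coefficient and p value imply a 95% confidence interval of roughly 0.03 to 0.57. Self-compassion accounts for somewhat under a tenth of the variation, so high and low scorers will overlap considerably. Since both variables were measured at one time, report this as a positive association, without assigning a causal direction.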